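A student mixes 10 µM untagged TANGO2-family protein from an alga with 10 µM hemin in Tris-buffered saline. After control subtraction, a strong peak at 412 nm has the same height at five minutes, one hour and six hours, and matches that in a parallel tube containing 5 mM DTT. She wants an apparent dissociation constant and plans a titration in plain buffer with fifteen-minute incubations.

**When would such a short incubation mislead?**

It misleads when the signal develops slowly or depends on reductant. A TANGO2 homolog can require over four hours with ferric hemin, yet respond earlier and more strongly with DTT.

**Does that concern apply to her protein?**

No. Her peak is complete within five minutes, and DTT makes no difference.

**How should she proceed?**

She should follow her plan, incubating separate tubes with 0–30 µM hemin for fifteen minutes. She can then fit the corrected absorbances to the quadratic binding equation, which allows for depletion of free heme.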